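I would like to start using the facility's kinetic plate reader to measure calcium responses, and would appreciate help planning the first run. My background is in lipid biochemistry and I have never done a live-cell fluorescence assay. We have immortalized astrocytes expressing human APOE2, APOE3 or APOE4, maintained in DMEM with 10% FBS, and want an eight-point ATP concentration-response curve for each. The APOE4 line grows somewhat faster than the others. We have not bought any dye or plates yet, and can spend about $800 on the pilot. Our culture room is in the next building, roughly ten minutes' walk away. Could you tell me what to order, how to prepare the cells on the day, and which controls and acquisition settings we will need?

Plan to record in 10% FBS. In immortalized astrocytes, minutes in serum-free assay buffer can raise APOE3 ATP peaks to APOE4 levels, probably through lipoprotein withdrawal. Restoring serum reverses this. Your lines, especially APOE2, may differ, so run a matching serum-free plate.

Order Fluo-4 AM, Pluronic F-127, probenecid, sterile black clear-bottom 96-well plates, HBSS with calcium and magnesium, phenol-red-free DMEM, HEPES, ATP and ionomycin. Small packs should roughly fit $800. First confirm that the reader has injectors and bottom reading, since the response peaks within seconds.

- The day before, seed about 30,000 cells per well, slightly fewer for APOE4, aiming for equal confluence near 90%. Put all three lines on each plate.
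- Carry plates in an insulated box, and allow 30 minutes in the facility's incubator.
- Replace the medium with 100 µL of 2 µM dye and 0.02% Pluronic in HBSS with 20 mM HEPES and 2.5 mM probenecid. Incubate for 45 minutes at 37°C, in darkness.
- Wash twice in phenol-red-free DMEM with 10% FBS (one lot) and the same HEPES and probenecid, pH 7.4. Leave in 100 µL for 20 to 30 minutes.
- Test 0.03 to 100 µM ATP (final) in half-log steps, in triplicate, adding 25 µL of neutralized 5× solution. Dilute it in each plate's recording medium just before use, since serum degrades ATP. With injectors, work from low to high, repriming between concentrations.
- Include medium-only additions, cell-free blanks and 5 µM ionomycin wells (serum-free, as albumin binds it), using the latter to set gain below saturation.
- Read well by well at 37°C, around 490/525 nm, every second for 20 seconds before addition and 70 afterwards.

Fit background-subtracted peak ΔF/F₀ against concentration, and repeat on three separate days. If medium alone triggers a spike, slow the injection, because astrocytes are mechanosensitive.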